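Radioactive ATP accumulates in a pyrophosphate exchange assay only when amino acid activation runs in reverse. An enzyme that works well forwards can give no counts, probably because it scarcely goes backwards. In general, a negative result is ambiguous whenever detection demands a step that the activity itself can do without.

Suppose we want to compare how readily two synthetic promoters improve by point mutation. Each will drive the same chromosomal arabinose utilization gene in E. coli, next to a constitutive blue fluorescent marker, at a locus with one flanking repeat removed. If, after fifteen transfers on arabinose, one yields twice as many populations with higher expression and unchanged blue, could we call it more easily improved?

That tally treats no extra blue as no extra copies. Copying the marker is our dispensable step, like the enzyme's reverse reaction, because arabinose selects only for its neighbour. Duplications persist without the repeat, can omit the marker and can outcompete point mutations. The two promoters may conceal different shares of them, so even the ranking could be wrong.

Accept increased blue as support for amplification, but establish single copy directly:

1. Streak each candidate population and pick bright and ancestral-looking colonies, limiting unselected growth.
2. Measure the selected gene by qPCR against a distant single-copy locus, calibrated on replicates of its own ancestor.
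3. Sequence the promoter in those clones, and reconstruct candidate mutations in the ancestor.
4. Compare the promoters using only populations with confirmed mutations, and report amplifications separately.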